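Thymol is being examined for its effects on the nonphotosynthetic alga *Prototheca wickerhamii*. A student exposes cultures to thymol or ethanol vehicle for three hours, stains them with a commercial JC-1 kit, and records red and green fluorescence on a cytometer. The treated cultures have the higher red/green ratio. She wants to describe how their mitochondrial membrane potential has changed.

A JC-1 ratio can rise in *P. wickerhamii* even after exposure to CCCP, an agent that should collapse the potential. Calling the thymol response hyperpolarization may therefore be wrong. The reversal is thinly documented and unexplained, so each laboratory needs its own controls.

Repeat the experiment with vehicle, thymol and a CCCP concentration series under identical staining conditions. Use matching unstained cells to correct each channel, inspect both signals, and calculate R = red/green. Within each replicate, calculate F = R(sample)/R(vehicle).

The CCCP value decides what can be said. If it lies clearly below 1, the conventional scale is provisionally usable. Otherwise, assign no direction. Reading the scale backwards is also unsafe, because the dye may be responding to something other than potential. Any directional claim needs confirmation from a different probe with a successful uncoupler control.

Check propidium iodide uptake in a parallel aliquot, since permeabilization could alter staining. Oxidation measurements and electron microscopy can support mitochondrial involvement but cannot supply direction. For now, the student should report an increased ratio from an unvalidated assay that has behaved paradoxically in this species.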